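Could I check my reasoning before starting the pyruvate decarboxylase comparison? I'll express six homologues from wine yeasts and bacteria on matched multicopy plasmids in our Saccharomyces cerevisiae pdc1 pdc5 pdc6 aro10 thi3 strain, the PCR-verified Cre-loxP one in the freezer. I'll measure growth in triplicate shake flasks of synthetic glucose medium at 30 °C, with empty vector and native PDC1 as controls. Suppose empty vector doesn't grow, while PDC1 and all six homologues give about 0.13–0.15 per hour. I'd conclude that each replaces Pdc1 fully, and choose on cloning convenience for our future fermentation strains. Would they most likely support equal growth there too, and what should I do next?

What does the empty vector tell me? A strain lacking pyruvate decarboxylase should fail on glucose, so rescue is good evidence that all six homologues are active. Residual native activity is not a serious worry.

Does matching PDC1 mean full replacement? That depends on whether the control is healthy. Ordinary laboratory yeast grows at roughly 0.3 to 0.4 per hour in synthetic glucose medium at 30 °C. Here even the native enzyme gives less than half that. Seven different enzymes landing on one low rate suggests a shared limit elsewhere.

Could plasmid burden be that limit? It may contribute, but I would not usually expect it to halve growth. High copy number matters in another way, since surplus enzyme can hide poor kinetics.

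What about the host? Thi3 is a regulator of thiamine genes, and these enzymes all need thiamine diphosphate. Its loss could restrict cofactor supply, although thiamine in the medium should soften that. Repeated Cre-loxP deletion also leaves several loxP sites that can recombine and rearrange chromosomes. PCR confirming the deletions does not establish that the rest of the genome is intact. I cannot name the cause, but a host defect is my leading suspicion.

Would the tie survive in a faster strain? I doubt it. An enzyme that supports 0.14 per hour may fall short when the demand for flux more than doubles. Yeast and bacterial enzymes can differ considerably in expression and kinetics.

I therefore read this as complementation up to a host-imposed ceiling, and think differences are more likely than not to emerge in your fermentation strains. Do not choose on convenience yet. Make fresh, scarless pdc1 pdc5 pdc6 deletions in the intended background, keeping THI3. Confirm that PDC1 restores nearly parental growth, then compare the six at the expression level you plan to use.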